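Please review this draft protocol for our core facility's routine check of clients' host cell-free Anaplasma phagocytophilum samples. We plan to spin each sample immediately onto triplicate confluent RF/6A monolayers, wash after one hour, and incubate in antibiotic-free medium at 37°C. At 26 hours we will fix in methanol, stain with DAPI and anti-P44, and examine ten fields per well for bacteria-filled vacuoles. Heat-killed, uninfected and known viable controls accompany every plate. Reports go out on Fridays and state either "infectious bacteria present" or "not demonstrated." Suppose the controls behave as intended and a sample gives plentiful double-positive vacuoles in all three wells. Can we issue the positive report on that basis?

The report claims only that infectious bacteria are present, so I need to ask whether anything else could produce plentiful P44-positive, DAPI-positive vacuoles at 26 hours.

Centrifugation drives dead bacteria and debris onto the monolayer along with live organisms, and one wash will not remove everything. Dead bacteria retain both DNA and P44, and endothelial cells can take up particles. But that should give scattered puncta or surface clumps, whereas vacuoles packed with bacteria reflect entry and replication. The heat-killed control tests this on the same plate. Heating might alter uptake or antigenicity, making it an imperfect mimic, but passive uptake remains a poor explanation for abundant morulae. Spinning also raises infection efficiency, which would matter for a titer, but it cannot make a dead organism grow.

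Could the vacuoles have arrived ready-made? The samples are host cell-free, so transferred infected cells are not a credible source of plentiful inclusions throughout the monolayer. The timing also fits new growth, since A. phagocytophilum forms recognizable morulae in RF/6A cells by about a day.

Methanol extracts lipids and shrinks cells, but it will not create clusters containing both DNA and P44, and the controls undergo the same fixation. Antibiotic-free medium could let a contaminant grow, and DAPI would stain it, but it should not stain with anti-P44. The uninfected wells address background staining and pre-existing infection of the cell line. Stray transfer from the viable control is hard to reconcile with heavy infection in all three wells and clean negatives.

Ten fields could miss a weak infection, but that affects only negative results, which are suitably worded as "not demonstrated." Reporting on Friday does not change what was found in the sample as tested.

I see no material risk of a false positive in this situation. We can issue "infectious bacteria present" under the protocol as drafted.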